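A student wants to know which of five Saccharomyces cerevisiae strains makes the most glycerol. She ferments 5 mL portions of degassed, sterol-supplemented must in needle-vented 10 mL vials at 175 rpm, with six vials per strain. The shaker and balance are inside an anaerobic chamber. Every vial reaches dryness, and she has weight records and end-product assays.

**When does shaking distort such comparisons?**

It does so in air, probably through oxygen uptake, making unshaken 5 mL fills more repeatable. Shaking 5 mL generally reduces acetic acid. Shaking 3 mL greatly raises it and acetaldehyde, although average CO2 curves resemble those of bigger shaken vessels.

**Does that explanation apply here?**

No. Her chamber has no oxygen to mix in.

**How should she proceed?**

She should compare glycerol by ordinary analysis of variance. Because findings on shaking vary between laboratories, she should also inspect each strain's replicate spread.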